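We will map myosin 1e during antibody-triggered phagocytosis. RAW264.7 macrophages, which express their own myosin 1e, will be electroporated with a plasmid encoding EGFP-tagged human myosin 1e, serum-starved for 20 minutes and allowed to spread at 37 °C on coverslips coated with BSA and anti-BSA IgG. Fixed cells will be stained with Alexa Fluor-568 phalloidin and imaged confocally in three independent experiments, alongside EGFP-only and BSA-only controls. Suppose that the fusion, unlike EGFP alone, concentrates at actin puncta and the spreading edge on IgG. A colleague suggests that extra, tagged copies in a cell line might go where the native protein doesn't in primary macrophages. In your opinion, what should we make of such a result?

If this localization later proved wrong despite clean controls, where would I look? EGFP alone checks for the tag's own preferences and for cell thickness, while BSA alone checks dependence on IgG. Neither reveals whether surplus myosin has filled its normal sites and spilled onto others.

To mislead us, though, that surplus would have to create the pattern itself. I would expect excess protein mainly to raise diffuse cytoplasmic and membrane fluorescence, weakening the contrast. RAW264.7 cells are macrophage-like, phagocytose through Fc receptors and express myosin 1e, so its partners should be present, and the human and mouse proteins are closely conserved. Its motor binds actin, and its tail binds anionic lipids and actin regulators, making these sites natural destinations.

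I also wonder whether folded membrane could brighten the edge, since soluble EGFP cannot control for that. It might contribute there, but it poorly explains discrete puncta matching actin on the flat ventral surface.

I would therefore take the result as good evidence that myosin 1e is recruited to actin puncta and the advancing edge during IgG-triggered frustrated phagocytosis, and probably behaves similarly in primary macrophages. Staining the native protein there would extend the finding, but your colleague's concern is unlikely to overturn it.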